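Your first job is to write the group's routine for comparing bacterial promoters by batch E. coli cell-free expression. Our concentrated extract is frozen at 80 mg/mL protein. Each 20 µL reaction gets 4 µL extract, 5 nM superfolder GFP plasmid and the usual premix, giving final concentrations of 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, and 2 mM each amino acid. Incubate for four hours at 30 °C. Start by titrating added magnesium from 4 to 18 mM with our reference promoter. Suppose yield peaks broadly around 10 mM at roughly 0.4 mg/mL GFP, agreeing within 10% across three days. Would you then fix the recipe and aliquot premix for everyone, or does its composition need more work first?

A broad magnesium optimum with 10% agreement across days is a good basis for a routine. Creatine phosphate and nucleotides bind magnesium, and the extract brings some of its own, but titrating in the complete mixture already accounts for both. The peak lies well inside the tested range, and the final extract concentration of 16 mg/mL is ordinary.

A reproducible yield could still reflect an exhausted ingredient. Taking GFP as about 27 kDa and 240 residues, 0.4 mg/mL is 15 µM protein, or roughly 3.6 mM incorporated amino acid. Even a residue making up a tenth of the sequence would use only 0.36 mM of the 2 mM supplied. At a typical four to five ATP equivalents per residue, translation costs about 14 to 18 mM against 80 mM creatine phosphate. Side reactions consume more, but nothing here points to a deficient recipe, and the nucleotide levels are conventional for a regenerating system.

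Fluorescence reports only folded, oxygen-matured GFP. Superfolder GFP matures quickly relative to four hours, however, and small reactions with headspace are normally adequately aerated. The same reporter in the same vessels should behave alike across promoters.

The signal also depends on translation as well as transcription. If 5 nM of a strong promoter construct made enough message to occupy the available ribosomes, different strong promoters would give similar endpoints. The data do not show that this happens, and the remedy would be less DNA, which leaves the premix unchanged.

The recipe should therefore be fixed at 10 mM added magnesium and aliquoted, with high confidence that its composition needs no more work. During the first comparison, a short dilution series of the strongest construct should confirm that signal is roughly proportional to DNA at 5 nM, with the common plasmid dose lowered if it is not.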